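When a small part of a system can generate most of its output, large losses produce small changes.

Consider a receptor gene deleted from some neurons in a mouse brain region. RNA staining and behaviour can stay nearly normal, probably because expressing cells hide their neighbours and perhaps because they suffice for the tasks. Recording neurons individually reveals how many lack receptor currents.

Or consider US28, a receptor that signals without a ligand. Cells can signal strongly even when it is too scarce to see on a blot, probably because very little nearly saturates the pathway. Protein and signal must be measured separately.

**Exercise**

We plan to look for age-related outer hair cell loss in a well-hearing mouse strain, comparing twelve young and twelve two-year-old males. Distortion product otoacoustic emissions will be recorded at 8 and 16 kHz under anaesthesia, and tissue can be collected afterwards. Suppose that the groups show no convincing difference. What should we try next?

**Solution**

The hair cells are the neurons or receptor molecules of this problem, and the emission is their combined output. Survivors may sustain it, although contributions from basal cells or an imperfect frequency map could also be responsible. We risk declaring the strain free of cell loss, and more animals would only measure the same insensitive quantity more precisely.

Turn to the tissue. Emissions in these old mice can remain close to youthful levels when only a quarter to a half of the local outer hair cells survive. Because loss can start apically, the two chosen frequencies are particularly unreliable guides.

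Prepare whole mounts from the recorded ears with phalloidin and myosin VI labelling. Count per 100 micrometres from apex to base, including both test places. Calculate survival at each as 100 × old density / mean young density, and report it alongside the amplitudes.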